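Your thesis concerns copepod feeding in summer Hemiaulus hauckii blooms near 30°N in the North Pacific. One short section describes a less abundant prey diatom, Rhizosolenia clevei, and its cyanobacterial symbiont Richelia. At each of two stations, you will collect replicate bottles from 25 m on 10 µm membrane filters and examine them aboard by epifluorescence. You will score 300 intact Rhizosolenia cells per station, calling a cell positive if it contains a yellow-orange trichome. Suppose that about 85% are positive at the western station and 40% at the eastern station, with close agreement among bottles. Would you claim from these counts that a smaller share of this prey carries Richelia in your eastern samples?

With 300 cells per station, the binomial standard errors are about two percentage points in the west and three in the east, against a difference of 45 points. Clustering within bottles or chains would widen those errors, but close agreement among bottles makes chance an implausible explanation. Any serious alternative must be a bias that acts consistently within a station.

The two sets of samples share depth, filter type and shipboard examination, while differing in the light and nutrient history of their cells. The yellow-orange signal comes from phycoerythrin, whose abundance can vary with that history. However, the score records the presence of a whole trichome, so moderate dimming does not change it. If true carriage were equal, more than half of the eastern associations would have to be invisible. Nothing stated suggests such extensive pigment loss, and examination aboard avoids prolonged storage.

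Filtration could break long diatoms and release their symbionts, but only intact hosts are scored. A 10 µm membrane retains these large cells whether or not they carry Richelia. Trichomes from the surrounding Hemiaulus bloom could land on a host, although chance overlap would rarely mimic the characteristic position inside the end of a Rhizosolenia cell. Small phycoerythrin-rich cyanobacteria lack the trichome shape.

A fault common to both stations would be a tendency to notice hosts by their glowing symbionts. Yet Rhizosolenia is recognisable from its own size and outline, and the many eastern negatives show that hosts without symbionts are being found. A shared rate of missed trichomes would lower both percentages while preserving their order. Differences in bloom age or grazing might explain the contrast, but would not make it false.

The counts support the claim with high confidence. A smaller share of intact Rhizosolenia clevei carries Richelia in the eastern samples from 25 m, about 40% compared with 85% in the western samples.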